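Dear student,

Anyone who has watched the energy poison CCCP trigger a stress response in Bacillus within minutes would expect mycophenolic acid to be equally prompt. It actually takes hours, probably because it works indirectly through nucleotide depletion. Compare the two early, and you would call the second a feeble inducer. Any ranking made before the slower entrant has responded confuses speed with capacity. That brings me to your plan.

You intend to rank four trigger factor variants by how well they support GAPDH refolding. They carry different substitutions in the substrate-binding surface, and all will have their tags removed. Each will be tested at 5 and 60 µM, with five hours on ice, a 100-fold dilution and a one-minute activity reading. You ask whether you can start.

Your single minute is that early comparison, and it will penalise whichever sample wakes slowly. Native GAPDH answers promptly, as the bacteria do to CCCP, while chaperone-rich samples answer late. The mechanism is different: trigger factor goes on rebinding subunits after dilution, competing with their assembly. With wild type, initial rates miss more of the yield as its concentration rises. I suspect that a tighter-binding variant would lengthen the delay too, and you might rank an excellent chaperone last.

Bound subunits can be almost fully folded, so give them time to assemble, which may be well over ten minutes. First follow each variant at 60 µM for 30–60 minutes, reading every 15 seconds, to see whether their lags differ. Keep enzyme concentration and dilution identical, and supply plenty of substrate. Then record all samples until they stop accelerating. List the lags separately, and rank the variants by their steepest linear slopes, blank-corrected and expressed as percentages of native activity.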